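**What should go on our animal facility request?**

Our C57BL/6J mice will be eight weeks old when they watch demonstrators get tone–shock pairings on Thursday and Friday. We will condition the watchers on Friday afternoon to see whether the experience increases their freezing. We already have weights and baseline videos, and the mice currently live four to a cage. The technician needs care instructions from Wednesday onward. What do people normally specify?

A common choice is a day of single housing to increase social interest, but that weakens subsequent fear acquisition in C57BL/6J observers. Write this instead: "Move each established group into a clean cage on Wednesday. Return observers to their usual cagemates after Thursday's session. Separate them only for procedures, including about 15 minutes before Friday's conditioning." Protect both nights, because the limited evidence does not show which matters more. If you want to confirm the effect, compare the observation boost over matched controls under group and single housing.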